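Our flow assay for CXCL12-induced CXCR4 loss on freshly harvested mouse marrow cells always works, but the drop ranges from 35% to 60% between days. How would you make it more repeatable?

The likeliest cause is a shifting baseline. Marrow cells arrive with CXCR4 partly internalized by endogenous CXCL12 and restore it after harvest, so handling time changes how much there is to lose. Standardize the harvest, then rest cells for 60 minutes at 37°C in RPMI with HEPES and 0.5% BSA, at a fixed density of about 2 million per mL.

Next comes cell composition, since marrow populations differ in CXCR4 expression and response. Gate on a defined live subset, match age and sex, and harvest at the same hour, because marrow CXCL12 is circadian.

Then tighten the stimulation. Use single-use aliquots from one CXCL12 lot at a saturating dose, typically 100 nM, for exactly 30 minutes in a water bath. Stop with excess ice-cold buffer and stain on ice, as the receptor recycles when warm. Bound chemokine can interfere with antibody binding, so include a tube given CXCL12 on ice. Calculate loss from background-subtracted median fluorescence against time-matched vehicle, in triplicate.

To find the culprit quickly, plot your past drops against vehicle CXCR4 intensity and regate by subset. A correlation points to baseline, while tighter results within subsets point to composition. If neither explains it, run a CXCR4-positive line such as Jurkat alongside to expose ligand or temperature drift, and keep comparisons within each day.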